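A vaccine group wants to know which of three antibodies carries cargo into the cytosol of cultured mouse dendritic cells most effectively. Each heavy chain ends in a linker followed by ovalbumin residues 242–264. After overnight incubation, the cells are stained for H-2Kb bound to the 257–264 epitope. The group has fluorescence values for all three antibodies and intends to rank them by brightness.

Start from the sources of fluorescence:

Specific signal = complexes from internal processing + complexes loaded at the surface.

Brightness can track delivery only when the second term is negligible. Requiring the proteasome to create the epitope's C-terminus achieves that. Ending at 264 removes the requirement, since a finished C-terminus can bind surface MHC-I while still attached to antibody. The second term may then dominate.

One additional residue can suppress that term, but tails below seven can eliminate the first term too, probably through poor cleavage. It follows that the tail must be longer, ideally 13–16 native residues. Keep the upstream flank and build versions ending at 277 through 280.

Stain after exposure to about 4 µM fusion for 3 hours at 4 °C and, separately, 18 hours at 37 °C. Rank the antibodies using the brightest design that stays negative in the cold. Confirm that the remaining term is cytosolic: disabling escape should leave background, and TAP knockout should substantially reduce staining. These lengths come from one HLA-A*02:01 epitope, so the screen must decide for ovalbumin.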